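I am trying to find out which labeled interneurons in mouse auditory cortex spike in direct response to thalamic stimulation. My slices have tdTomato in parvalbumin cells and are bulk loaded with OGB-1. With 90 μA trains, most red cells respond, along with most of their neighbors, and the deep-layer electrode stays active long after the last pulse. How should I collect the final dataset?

Most people would first reduce the current until the prolonged activity stopped. However, that activity is an UP state, a recurrent burst that often takes less current than direct spiking. You could end up with a few erratic cells and miss most real targets. Support for this ordering is slim, so compare both thresholds in your preparation.

Plan to silence the bursts through the bath instead. In normal ACSF, establish a current at which four pulses at 40 Hz trigger them trial after trial, and image that reference. Then perfuse phosphate-free, sulfate-free ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂. The essential check is that the same current now gives no UP states but an undiminished early field potential. If bursts survive, reduce the current and retest both solutions.

Acquire your dataset in high divalents, averaging nine or more quiet trials, then wash out to verify recovery. Expect far fewer responders, and allow that the raised spike threshold may conceal some. Before calling the red cells monosynaptic, patch several and look for latencies under 10 ms with jitter under 1 ms.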